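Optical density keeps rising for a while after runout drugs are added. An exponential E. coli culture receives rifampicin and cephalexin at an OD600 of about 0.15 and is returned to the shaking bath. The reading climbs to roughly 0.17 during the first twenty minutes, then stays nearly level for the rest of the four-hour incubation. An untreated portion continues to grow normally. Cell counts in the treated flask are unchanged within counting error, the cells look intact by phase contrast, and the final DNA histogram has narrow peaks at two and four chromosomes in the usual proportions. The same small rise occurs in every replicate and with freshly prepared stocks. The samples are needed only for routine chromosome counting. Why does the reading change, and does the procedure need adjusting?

This is normal, and the procedure needs no adjustment. OD600 measures light scattering, which mostly follows cell mass, so it can rise while cell number stays constant. Two things account for a small, early increase:

1. Growth takes a little time to stop. Rifampicin must enter the cells and then blocks only the start of transcription. RNA polymerases already elongating finish their transcripts, and existing mRNA is translated until it decays.
2. Cephalexin blocks septation but permits elongation. The residual growth therefore makes the existing cells slightly larger, and small changes in shape or contents can also alter scattering.

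A rise from 0.15 to 0.17 is about 13%, or less than a fifth of a doubling, which fits that brief residual growth. Your other observations cover what matters for chromosome counting: constant counts show that division stopped, and narrow peaks at two and four show that replication finished.

Keep the same drug concentrations and incubation, and record the OD at drug addition as the sampling density. It is worth noting the expected rise in the protocol, since the plateau is a handy check that the rifampicin is working. You would only need to investigate if a future culture kept climbing beyond the first hour, increased in cell number or lost its sharp peaks.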